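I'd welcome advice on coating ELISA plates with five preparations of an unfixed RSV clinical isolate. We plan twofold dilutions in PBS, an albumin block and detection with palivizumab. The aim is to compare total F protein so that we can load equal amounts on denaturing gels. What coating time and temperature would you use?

Whenever native material sits for hours, I ask whether the temperature could spoil a fragile form while leaving the overall amount intact. With RSV it can. Many clinical isolates are less stable at 4 °C than at 20 °C, and a day in the fridge can take away much of a sensitive isolate's prefusion F signal. Someone measuring that conformation should coat briefly at 20 °C.

To mislead you, however, the change would have to affect your readout. Palivizumab recognises both prefusion and postfusion F, and its signal holds steady in the cold. Your virions may well lose prefusion signal, but the amounts you load will be the same.

Use an ordinary overnight coat at 4 °C. Block the next morning, and compare preparations over the linear part of their dilution curves.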